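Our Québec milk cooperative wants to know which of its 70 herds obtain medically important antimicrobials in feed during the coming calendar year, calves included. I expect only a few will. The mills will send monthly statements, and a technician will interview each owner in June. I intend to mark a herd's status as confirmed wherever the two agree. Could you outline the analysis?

Some herds you marked as confirmed negatives could be buyers. Mill statements omit premixes purchased directly from veterinarians, and interviews can miss the very same herds. Why they do is unknown, although a June visit obviously can't record an October purchase.

With rare use and occasional veterinary sales, you could miss around half the herds you want. That estimate comes from very few herds, so don't double your count to compensate.

Instead, ask every clinic serving your members for premix sales and prescriptions, including handwritten ones and those still valid from last year. Working herd by herd, with ionophores set aside, pair each prescription with a delivery or clinic sale. Only when both are absent should it go on a separate unfilled list. Then check deliveries in the other direction, keeping any without a valid prescription.

Give the cooperative every herd with a purchase or reported use, explaining that purchases don't prove feeding. If any clinic's records are unavailable, state that the total is a minimum.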